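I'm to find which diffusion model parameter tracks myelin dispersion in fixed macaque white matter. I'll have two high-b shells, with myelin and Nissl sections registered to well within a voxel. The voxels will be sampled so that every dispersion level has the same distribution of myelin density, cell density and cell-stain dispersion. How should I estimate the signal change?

Misalignment is the obvious fear, but the registration is much finer than my voxels.

I am, though, crediting one property with a signal that others also feed. Any contributor that travels with it gets counted under its name. Yeast run-on arrays overrate transcription of short genes because length affects the signal, possibly through polymerases moving during labelling.

My passenger would be density. Where dispersed voxels hold less myelin, they inherit a shift in spherical mean, and dispersion reads as extra-axonal space replacing axons. But that requires a correlation, and this sample has none: density is distributed identically at every dispersion level, as are the cell metrics.

So I'll regress each shell's mean and anisotropy on centred myelin dispersion alone, with an intercept, bootstrap the voxels, and score the candidate parameters against that pattern.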